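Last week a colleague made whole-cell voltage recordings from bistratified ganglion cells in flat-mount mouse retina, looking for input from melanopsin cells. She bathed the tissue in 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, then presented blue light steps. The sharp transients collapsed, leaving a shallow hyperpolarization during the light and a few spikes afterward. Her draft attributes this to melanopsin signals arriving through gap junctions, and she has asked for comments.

The attribution is premature, because cones could still be driving this response. At 40 μM, DNQX may spare some GluK1-containing kainate receptors, probably on OFF bipolar cells. Light would then withdraw a residual dark excitation, and its return would trigger offset spikes. Losing the transients does not establish blockade, and neither would silent population spike recordings.

She should record in control medium, in L-AP4, after adding D-AP5 and DNQX, and finally after adding the GluK1 antagonist ACET at 1 μM. Each stage needs 15-second steps from about 11 to 13.5 log photons/cm²/s. She should compare the lower voltage envelope in the final five seconds with baseline and examine offset firing separately.

A hyperpolarization that barely changes with intensity and largely disappears in ACET indicates OFF leakage. Melanopsin should produce a slow depolarization that grows with intensity and survives ACET.

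The evidence comes from one cell type, and labs disagree, so she must check her own preparation. Holding other cells equally long without ACET will control for slow wash-in.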